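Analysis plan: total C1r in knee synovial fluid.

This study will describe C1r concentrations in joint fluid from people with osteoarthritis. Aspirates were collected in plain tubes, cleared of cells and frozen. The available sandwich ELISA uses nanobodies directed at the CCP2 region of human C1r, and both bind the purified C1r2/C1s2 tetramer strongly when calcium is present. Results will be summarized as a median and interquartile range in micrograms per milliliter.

**Sample preparation.** Fluid and purified C1r standards will be diluted in calcium-free PBS containing 0.5% BSA, 0.05% Tween-20 and 5 mM EDTA. A pilot series around 1:100 will locate the working range. Capture will proceed at 37 °C for two hours before washing and detection.

**Rationale.** Joint fluid contains C1q and C1s, so its C1r may be assembled into C1 as it is in serum. That assembly probably blocks CCP2 epitopes that are accessible on the purified tetramer. Dilution alone is an unreliable way to release C1r, whereas EDTA removes the calcium on which the complex depends. Untreated fluid could therefore appear to contain almost none.

**Validation.** The basis for this treatment is slight and comes from blood samples, so it must be checked in synovial fluid before adoption. We will assay pooled fluid and purified C1r in both the presence and absence of EDTA, interpreting an increase specific to the fluid as unmasking. We will also require a plateau with additional EDTA, consistent concentrations across dilutions, and negligible signal from purified C1s. Spike recovery alone will not qualify the assay.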